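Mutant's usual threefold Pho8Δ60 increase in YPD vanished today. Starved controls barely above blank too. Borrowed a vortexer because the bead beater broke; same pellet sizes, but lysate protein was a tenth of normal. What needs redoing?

Redo the lysis and assay for every sample. A tenth of the usual protein and failed starved controls point to poor breakage, so today's run says nothing about your mutant.

1. Use spare frozen pellets, or regrow with starved controls.
2. Borrow a bead beater, or vortex in about 200 µl of cold lysis buffer containing PMSF, with 0.5 mm glass beads to just below the meniscus. Do eight to ten 30-second bursts at full speed, icing between them.
3. Try one pellet first, aiming for at least 70% broken cells by phase contrast and near-normal protein.
4. Assay your usual protein amount. If starved controls stay flat, make fresh substrate and buffer.

If today's debris is still on ice, try breaking it again, as it should contain mostly intact cells.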